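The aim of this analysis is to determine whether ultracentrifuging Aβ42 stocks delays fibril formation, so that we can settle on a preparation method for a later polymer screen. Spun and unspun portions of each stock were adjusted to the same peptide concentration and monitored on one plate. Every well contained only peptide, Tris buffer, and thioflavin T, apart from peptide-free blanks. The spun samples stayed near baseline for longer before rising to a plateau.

We will take fluorescence as the measure of fibril growth. Imaging would be needed before claiming a delay if the wells held an amphipol or another additive that might shield fibrils from the dye. These wells hold no such additive, and their solution conditions match.

We will therefore subtract the blanks, scale each curve between its baseline and plateau, and find the time at which it reaches half its maximum. We will report the paired difference across independent stocks with a confidence interval. Consistently longer half-times will be interpreted as delayed fibril formation.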